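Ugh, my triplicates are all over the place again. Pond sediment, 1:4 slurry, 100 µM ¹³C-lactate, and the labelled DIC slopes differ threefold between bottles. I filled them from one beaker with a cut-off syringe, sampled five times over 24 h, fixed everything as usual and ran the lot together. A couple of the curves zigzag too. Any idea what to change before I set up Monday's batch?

My best bet is that the bottles got different amounts of sediment. A 1:4 slurry settles within seconds, so successive syringe loads can differ a lot. That wouldn't explain the zigzags, though, which point to sampling, storage or measurement because cumulative labelled DIC should rise fairly smoothly.

Before Monday, dry and weigh each old bottle's contents if you still have them. If the slopes converge per gram, you've found the main problem. Also plot total DIC and ¹³C atom fraction separately, against both time and run order. Then work through these:

1. Even out the solids. Sieve to about 1 mm, stir continuously while dispensing, and fill each bottle in three rounds. If the sediment is sandy, weigh homogenised wet sediment into each bottle and add water separately. Work under nitrogen if the incubation is anoxic.

2. Tighten the subsampling. Jumping total DIC with a smooth atom fraction suggests CO₂ loss or volume errors, whereas extra DIC with lower enrichment suggests carbonate grains in the vial. Shake, allow a fixed settling time, and filter straight into gas-tight vials with fresh septa.

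3. Check for analyser carryover. If the odd points follow much more or less enriched samples, lengthen the flush and run from early to late time points, with standards between groups.

4. Check the fixation. Even mercuric chloride can leave slurry cells respiring leftover label in storage, though how often is unclear. Freeze an unpoisoned aliquot at every time point and measure its labelled lactate. Exclude and report vials whose excess ¹³C-DIC exceeds lactate lost times labelled carbons per molecule, beyond measurement error. Filtering at 0.2 µm, refrigerating and analysing promptly should reduce the risk.

5. Match the starting conditions. If dry masses agree but slopes don't, uneven oxygen exposure or dosing is likelier. Preincubate overnight with identical headspaces and shaking, then dose from one stock and mix immediately.

Pond sediment can also exhaust 100 µM lactate within hours, making a 24 h slope misleading. On Monday I'd sample at 0, 0.5, 1, 2, 4, 8 and 24 h and fit only the early linear part. Take duplicate vials at one time point to separate sampling noise from bottle differences. If the duplicates agree but the curves still zigzag, switch to sacrificing whole bottles at each time.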